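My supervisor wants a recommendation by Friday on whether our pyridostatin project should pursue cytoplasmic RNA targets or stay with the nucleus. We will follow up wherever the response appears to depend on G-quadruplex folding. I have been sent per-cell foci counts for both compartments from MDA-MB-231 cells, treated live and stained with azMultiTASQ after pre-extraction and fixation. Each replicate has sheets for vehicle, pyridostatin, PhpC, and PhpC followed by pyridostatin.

A rushed recommendation could drop the RNA work just because adding PhpC fails to bring cytoplasmic counts below those for pyridostatin. Under this protocol PhpC alone can multiply cytoplasmic foci by four or five, against about one and a half for nuclear foci. Suppression would be hardest to see in exactly the compartment we might abandon.

I'll label the sheets V, L, P and PL, in that order, and inspect P/V first, since the rise has little evidence behind it and may differ here. Then, for each compartment and replicate, I'll set the ligand's effect with PhpC, PL/P, against its effect without, L/V. Dividing the first by the second gives R.

A compartment qualifies if L/V is clearly above one and log R tests below zero across replicates. I also need PL − P below L − V, and images with resolvable spots, or a high baseline could fake suppression. A nonsignificant gap between PL and P won't suffice. If the cytoplasmic estimate is too noisy, I'll recommend more replicates before we choose.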